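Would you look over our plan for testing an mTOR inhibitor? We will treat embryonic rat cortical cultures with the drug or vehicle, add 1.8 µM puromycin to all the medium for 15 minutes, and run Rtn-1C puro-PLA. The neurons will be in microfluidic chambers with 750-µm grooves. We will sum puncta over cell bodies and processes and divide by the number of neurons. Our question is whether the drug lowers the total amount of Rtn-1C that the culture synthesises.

Labelling all the medium suits this question. The time to restrict puromycin is when you want to say that axons made a protein themselves. In chambers like yours, a pulse on the somatic side alone gives Rtn-1C puncta in axons, so the position of a punctum does not prove its birthplace.

You, however, are adding up the signal from the entire neuron and making no claim about location. A newly made molecule belongs in that total wherever it started, whatever the explanation for the crossover. Treating only axons would actually miss the somatic synthesis you want to include.

Give drug and vehicle cultures identical pulses and fix them immediately. Include cultures pretreated with a translation inhibitor such as emetine to define background. Use the same antibody conditions, imaging settings and sampling scheme throughout, and repeat across independent preparations.

Then compare puncta per neuron above background between the groups, and report the result as the drug's effect on overall Rtn-1C synthesis. Go ahead with the whole-culture pulse.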